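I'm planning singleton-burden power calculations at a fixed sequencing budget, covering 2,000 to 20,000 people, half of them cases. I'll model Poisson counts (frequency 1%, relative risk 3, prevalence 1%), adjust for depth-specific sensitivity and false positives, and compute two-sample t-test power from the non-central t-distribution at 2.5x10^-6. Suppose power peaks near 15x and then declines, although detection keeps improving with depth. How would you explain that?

Let's start with the budget: people multiplied by depth is constant, so every extra read per person costs us participants. With few false positives, our non-centrality parameter scales roughly as the square root of sample size times sensitivity. That means we are approximately maximising sensitivity divided by depth.

At low depth, a heterozygote often gives too few alternative reads to be distinguished from error, so sensitivity climbs steeply and extra depth pays. By 15x we expect seven or eight alternative reads and detect roughly 90% of singletons, depending on the threshold. Going to 30x recovers the last tenth but halves our sample, cutting non-centrality by about a quarter.

Could the t-test be creating the peak, given that almost everyone has a count of zero? What matters is the total count in each group. With about 1% of controls and 3% of cases carrying a singleton, we expect roughly 10 versus 30 carriers among 2,000 people, and 100 versus 300 among 20,000. Our threshold needs a statistic near 4.7, so power becomes substantial at around 5,000 people, with about 100 carriers. At those counts, with balanced groups limiting skew, the approximation is reasonable. It may shift power by some percentage points, especially at the small end, but it won't manufacture this rise and fall.

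So we are seeing a real trade-off between detection and sample size. Power peaks where a 1% increase in depth buys only about a 1% increase in sensitivity, and beyond that the lost participants cost more than the recovered variants contribute. Under these cost and error assumptions, we should sequence at about 15x and spend the rest on more people.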